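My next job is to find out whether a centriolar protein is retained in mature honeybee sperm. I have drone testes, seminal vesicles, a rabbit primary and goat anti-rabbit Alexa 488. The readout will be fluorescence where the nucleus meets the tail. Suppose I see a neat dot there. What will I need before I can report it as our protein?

I need to exclude the secondary. In mature Drosophila melanogaster sperm, most goat and donkey IgG conjugates label that position unaided, and controls read on spermatocytes or early spermatids can miss it. That isn't established for bees, so I'll check.

I'll process mature bee sperm with secondary alone and with no antibody, then image both identically. A dot only on the first implicates my reagent. In that case I'll try chicken IgY or alpaca VHH, which avoid the fly background, and repeat the comparison. Otherwise, I'll keep the goat conjugate and move on to validating the primary.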